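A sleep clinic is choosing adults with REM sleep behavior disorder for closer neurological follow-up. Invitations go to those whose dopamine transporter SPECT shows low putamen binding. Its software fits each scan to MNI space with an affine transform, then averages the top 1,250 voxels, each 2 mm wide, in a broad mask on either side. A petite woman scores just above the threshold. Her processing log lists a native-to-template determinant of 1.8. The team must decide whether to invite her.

**1. Why might her score be falsely reassuring?**

Her high determinant, DET, indicates a small head. Since striata scale only as intracranial volume^0.4, registration leaves hers oversized, and the top 1,250 voxels cover just the hottest center.

**2. How should she be rescored?**

Average round(1250 × DET^0.6) voxels per side, which is 1,779 for her. Divide by reference uptake, subtract one, and take the lower side.

**3. Can the existing threshold then decide her invitation?**

No, because normal scores also fall. Reprocess the normal scans likewise and judge her against a new threshold.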